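How specific is a "specific" marker? The mouse line Aldh1l1-CreERT2 is used to delete genes in astrocytes, the brain's support cells. It can also act in Schwann cells around tongue nerves, so effects arising there may be credited to astrocytes. A marker's reputation covers only the places where somebody looked.

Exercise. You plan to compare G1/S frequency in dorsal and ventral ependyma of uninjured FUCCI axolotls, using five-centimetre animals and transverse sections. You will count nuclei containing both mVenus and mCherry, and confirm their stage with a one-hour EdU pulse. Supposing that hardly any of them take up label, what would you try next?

Solution. As with the mouse line, one marker rule is trusted to select one population, and any overlooked population will be credited to it. The double colour corresponds to Aldh1l1, and the overlooked group is a later stage of the same cells. G1/S would be overcounted, and a regional difference in G2/M could be misread.

This reporter can be double-positive at G1/S and again from G2/M through mitosis. Results vary between laboratories, so check your own sections. A brief pulse misses both groups, since one has not detectably started replicating and the other has finished. Raising the dose won't help.

Instead, extend labelling beyond G2 plus mitosis, about nine hours here, starting with twelve hours before fixation. Verify that mitoses are labelled while mVenus-only nuclei remain essentially blank. In each region, count unlabelled double-positives as G1/S and labelled ones as G2/M.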